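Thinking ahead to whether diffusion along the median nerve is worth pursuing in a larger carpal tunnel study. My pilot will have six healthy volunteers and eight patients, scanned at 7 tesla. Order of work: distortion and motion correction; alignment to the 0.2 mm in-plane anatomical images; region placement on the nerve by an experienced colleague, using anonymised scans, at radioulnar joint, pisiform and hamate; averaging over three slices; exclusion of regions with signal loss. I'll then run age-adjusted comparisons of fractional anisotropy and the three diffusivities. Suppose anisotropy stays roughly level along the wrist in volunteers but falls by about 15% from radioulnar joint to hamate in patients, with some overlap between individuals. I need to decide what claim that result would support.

Comparing levels within each wrist removes much of the variation between people, including most of the age effect, but only errors that stay constant along the nerve will cancel. Signal quality and nerve angle change towards the hamate, and low signal can depress anisotropy. Your volunteers' level profile argues against that being a large general effect. Patients would need a substantial extra distal signal loss, which is unlikely with the same positioning and dropout excluded. Still, compare signal-to-noise and exclusions by group and level.

Nerve shape is the difference your volunteers can't control for. A compressed nerve may flatten at the hamate, and alignment to 0.2 mm anatomy doesn't sharpen the diffusion voxels. However, a 15% fall would need very roughly a sixth more of the region's signal to come from isotropic tissue. Much of the neighbouring tendon and ligament gives almost no signal at diffusion echo times, so careful placement makes this unlikely to explain the whole fall. Synovial tissue could contribute some, which you can check using only central voxels.

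That result would support saying that, in this pilot, patients showed a distal decline in median nerve anisotropy that volunteers did not, consistent with local nerve change at the tunnel and worth a larger study. Report the group difference in the proximal-to-distal change with its confidence interval. It wouldn't establish individual diagnostic accuracy or distinguish oedema from demyelination or axon loss, so build in age-matched controls, nerve dimensions and conduction studies next time.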